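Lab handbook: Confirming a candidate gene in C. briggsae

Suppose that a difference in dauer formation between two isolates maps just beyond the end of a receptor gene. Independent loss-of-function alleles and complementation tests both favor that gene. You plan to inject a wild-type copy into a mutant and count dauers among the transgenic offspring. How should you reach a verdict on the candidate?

A verdict based on one failed plasmid could discard the correct gene. In C. elegans, exp-1 social behavior is rescued effectively by two fosmids spanning 70 kb, but by neither separately. Treat that as a risk to check in C. briggsae.

1. Try a compact construct, because success makes larger ones unnecessary.
2. If it fails, compare one fosmid covering gene and interval with a wider overlapping pair, because rescuing DNA can extend beyond the map.
3. Equalize gene dose, total DNA and marker, so quantity cannot explain differences.
4. Arrays vary, so score at least three independent lines per mixture before deciding.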